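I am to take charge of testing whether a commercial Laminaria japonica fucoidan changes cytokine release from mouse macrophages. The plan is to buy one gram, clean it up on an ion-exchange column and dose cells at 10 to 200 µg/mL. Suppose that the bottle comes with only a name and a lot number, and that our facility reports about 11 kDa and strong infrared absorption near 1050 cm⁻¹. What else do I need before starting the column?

Those readings arise from very general properties. SEC-MALS converts scattered light and concentration into an apparent mass, and absorption near 1050 cm⁻¹ comes from bonds shared by sugars and sugar alcohols. Neither requires fucoidan. An ApexBio powder with that label gives similar readings with no detectable fucose or uronic acids, almost no sulfur and mannitol as its sole detectable sugar. Why it looks some fifty times heavier than mannitol is unresolved. The failure is documented for that one product, but I have no grounds to assume mine is sound.

So the column waits while I establish what I have.

I'll begin with ATR-FTIR on the dry powder, looking for sulfate at 1210–1260 cm⁻¹ and uronic acids near 1620 cm⁻¹. The mannitol powder has neither. If sulfate is absent, I'll set the lot aside. If it is present, I'll continue, because material with that band can still be about two-thirds glucose and under a tenth fucose.

The sugar profile matters most. I'll hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for 2 hours, dry off the acid, redissolve the residue and run anion-exchange chromatography with pulsed amperometric detection. Mannitol goes into the standard mix alongside the usual sugars. For a fucose-rich product from this species, I expect fucose to be roughly 40% of what I detect.

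Another portion goes for carbon and sulfur by combustion, with ICP-OES if sulfur is only a trace. Sulfates per sugar are 2.25 × (%S/%C), provided I treat the residues as six-carbon units and all the sulfur as bound sulfate. If I got 10% sulfur and 25% carbon, that would be 0.9, about right. A value near 0.1 would be far too low.

With fucose a major sugar and sulfate substantial, I'll purify, use SEC-MALS for size and let the macrophage assay determine activity. Failing that, I'll buy a replacement and check it the same way.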